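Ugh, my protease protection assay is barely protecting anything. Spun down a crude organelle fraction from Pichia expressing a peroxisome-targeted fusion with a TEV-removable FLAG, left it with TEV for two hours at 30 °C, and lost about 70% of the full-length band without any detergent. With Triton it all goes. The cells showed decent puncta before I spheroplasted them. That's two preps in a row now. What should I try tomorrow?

Try a short digest on ice. My best bet is that your peroxisomes leak during two hours at 30 °C. Split a fresh prep into no protease, proteinase K at 50 µg/mL, and proteinase K plus 0.5% Triton. Sample at 5, 15 and 30 minutes, stopping with 2 mM PMSF and then TCA. Run your old TEV condition alongside, plus a warm incubation without TEV to catch vacuolar proteolysis.

Blot for an endogenous matrix protein too, such as thiolase, checking that it is digested with Triton. If both marker and fusion survive on ice, the long incubation was the problem.

If both disappear without detergent, the prep is already damaged. Use less Zymolyase and fewer Dounce strokes, keep about 1 M sorbitol in every buffer, including the digest, and stay near pH 6 with MES. Diluting into ordinary TEV buffer could itself burst the organelles. Resuspending the pellet also does damage, so try digesting the postnuclear supernatant directly, without inhibitors, bearing in mind that it includes cytosolic fusion.

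If the marker survives but your fusion doesn't, much of the fusion is probably aggregated or stuck outside, either of which can give puncta. Lower its expression or shorten the induction.

Save some of the warm sample without TEV and spin it again. Catalase activity appearing in the supernatant will reveal leakage before your blot is done.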